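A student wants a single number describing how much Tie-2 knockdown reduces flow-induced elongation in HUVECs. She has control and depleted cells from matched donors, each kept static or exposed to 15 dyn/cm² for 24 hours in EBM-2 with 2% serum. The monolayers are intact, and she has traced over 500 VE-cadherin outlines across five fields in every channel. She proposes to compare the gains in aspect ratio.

Each outline yields an ellipse with elongation E = major axis / minor axis. A channel's mean E reflects resting shape plus whatever flow adds, so the response is R = E(flow) − E(static).

That response is produced by signaling in a given medium, m. The knockdown effect is therefore D(m) = R(control, m) − R(knockdown, m).

Measuring in one medium hides a requirement when D is near zero there but positive elsewhere. This happens with VEGFR2, which HUVECs need for elongation and alignment in M199 but not in EBM-2 with 2% serum. For that receptor, one would use both media and estimate D(M199) − D(EBM-2).

Her target is Tie-2, which is required in both, so EBM-2 does not conceal its contribution. The calculation reduces to the comparison she proposed, and no second medium is needed.

She should average E within channels, calculate D for each donor, and report its mean and confidence interval as the effect at her stated medium and shear.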